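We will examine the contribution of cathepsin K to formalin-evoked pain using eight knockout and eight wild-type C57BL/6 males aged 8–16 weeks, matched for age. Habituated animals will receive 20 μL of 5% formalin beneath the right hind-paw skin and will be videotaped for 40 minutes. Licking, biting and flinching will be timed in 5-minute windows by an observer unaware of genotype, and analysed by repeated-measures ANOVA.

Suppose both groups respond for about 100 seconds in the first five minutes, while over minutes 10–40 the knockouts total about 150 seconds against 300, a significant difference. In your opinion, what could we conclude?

The formalin response has two phases with different origins. The first five minutes mainly reflect direct chemical activation of nociceptors. After a short lull, the second phase reflects continuing afferent input, local inflammation and sensitisation in the spinal cord. Here the genotypes match in the first phase, while the knockouts respond for half as long in the second.

Cathepsin K is needed for normal bone resorption, and knockouts have abnormally dense bones, so it is reasonable to ask whether they simply find it harder to lick or flinch. A physical limitation large enough to halve the score should be most evident when the behaviour is most intense. Yet the knockouts respond for 100 of the first 300 seconds, just as the wild types do. The later period is much less demanding, since even the wild types respond for only 300 of 1,800 seconds. Impaired movement is therefore a poor explanation, and the normal first phase also argues against a general failure to detect formalin.

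The design supports the comparison. The animals share sex and strain, are matched for age and habituated, and are scored blind. Repeated-measures ANOVA suits the successive windows, and eight animals per group is a reasonable number for an effect this large. The report should show the time course and give both phase totals with confidence intervals.

We could conclude that loss of cathepsin K reduces second-phase formalin pain behaviour by about 50% in male mice while leaving the acute response intact. Cathepsin K thus contributes to the persistent, inflammatory phase of formalin pain, with its site of action, whether in the paw or the nervous system, a question for subsequent work.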